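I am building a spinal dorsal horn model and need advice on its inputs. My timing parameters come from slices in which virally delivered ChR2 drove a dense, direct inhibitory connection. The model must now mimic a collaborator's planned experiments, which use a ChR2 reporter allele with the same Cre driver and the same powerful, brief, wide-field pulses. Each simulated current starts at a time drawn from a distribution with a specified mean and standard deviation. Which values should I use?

Keep the viral standard deviation and add an offset to the mean: simulate each onset as L + c, where L is drawn from your existing distribution. Do not multiply onset times by a slowing factor, since that also widens their spread. Lower reporter expression probably postpones threshold crossing, but powerful pulses can keep that postponement nearly constant between trials.

Estimate c as the difference between group mean latencies once your collaborator has pilot recordings. Check their per-cell standard deviations too, because this expectation comes from a striatal connection and needs confirming in spinal cord.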